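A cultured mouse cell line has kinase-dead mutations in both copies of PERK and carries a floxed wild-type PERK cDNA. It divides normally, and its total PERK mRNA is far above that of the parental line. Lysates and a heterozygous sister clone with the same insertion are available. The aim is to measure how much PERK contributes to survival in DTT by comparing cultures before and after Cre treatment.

Calling the Cre-negative cells wild type could understate PERK's contribution. Let endogenous mutant protein equal 1 and transgenic protein equal w. Total protein relative to parental cells is R = 1 + w, so the working share is (R − 1)/R, assuming unchanged mutant abundance. Measure R by blot, because mRNA can greatly exaggerate it. An R of 1.25 implies only one fifth, which might support growth yet fail under stress. No safe share is known, so use the Cre-negative heterozygous clone as the control unless rescued cells match its signaling, injury, and survival throughout the challenge.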